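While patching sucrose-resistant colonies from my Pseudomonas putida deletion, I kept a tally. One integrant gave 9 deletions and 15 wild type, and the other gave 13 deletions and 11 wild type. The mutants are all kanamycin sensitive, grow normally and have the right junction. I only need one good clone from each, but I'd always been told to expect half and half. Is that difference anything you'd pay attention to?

No, that's ordinary sampling noise. With 24 colonies and a true half-and-half split, anything from about 7 to 17 deletions is unsurprising, and together you have 22 out of 48. Even a real skew wouldn't count against a verified clone.

Take one from each integrant, streak to single colonies and freeze them. If you haven't already, run a PCR with primers inside the deleted region, alongside a wild-type control, to confirm the gene is gone. Then you have two independent mutants ready to use.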